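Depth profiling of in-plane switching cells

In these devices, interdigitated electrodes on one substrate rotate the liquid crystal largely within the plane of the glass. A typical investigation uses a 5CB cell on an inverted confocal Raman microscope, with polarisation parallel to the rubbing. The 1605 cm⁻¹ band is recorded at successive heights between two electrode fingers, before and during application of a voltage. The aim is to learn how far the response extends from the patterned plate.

Rotating the molecules changes the refractive index that the light encounters, reshaping the focus differently at each height. A raw off/on profile can therefore be largely optical, even if it resembles the expected field decay.

Record the polarisation-insensitive 625 cm⁻¹ band, N, with the sensitive band, S, and plot R = (S_off/N_off)/(S_on/N_on). Their common collection factor cancels, so interpret only trends in R that exceed the propagated noise. Evidence comes from a different cell design, so verify N by rotating the polarisation on an aligned, untwisted sample, and measure N_off/N_on in your device.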